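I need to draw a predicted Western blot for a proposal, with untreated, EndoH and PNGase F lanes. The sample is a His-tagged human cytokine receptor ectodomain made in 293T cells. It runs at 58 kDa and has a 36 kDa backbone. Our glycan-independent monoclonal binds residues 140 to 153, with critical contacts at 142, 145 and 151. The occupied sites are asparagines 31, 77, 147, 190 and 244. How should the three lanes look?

Draw the PNGase F lane as a dashed outline at 36 kDa, labelled "protein present but possibly undetected". A bold band would assume that the enzyme merely uncovers the epitope. It also converts asparagine 147 to aspartate, introducing a negative charge between contacts 145 and 151. Glycan independence and the contact map cannot tell you whether binding survives.

Draw the untreated band at 58 kDa. EndoH retains the asparagine and one sugar, so show that lane as probably detectable. It could smear toward 36 kDa if your preparation has mixed glycans, or barely move if they are mostly complex.

Propose a Coomassie gel and a duplicate anti-His blot of the same digests. Include an enzyme-only lane, because PNGase F runs almost on top of your backbone. A stained, His-positive band that your monoclonal misses indicates lost recognition. If both blots are blank, check transfer, and if the stained product is also absent, suspect protein loss.

The charge explanation is plausible but unproven. You can test it by comparing binding to epitope peptides with asparagine or aspartate at 147.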